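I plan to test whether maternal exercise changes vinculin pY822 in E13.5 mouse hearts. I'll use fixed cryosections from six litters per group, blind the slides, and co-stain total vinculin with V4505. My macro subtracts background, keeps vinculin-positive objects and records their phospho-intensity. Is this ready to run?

Your macro lets one detector decide what belongs to a whole category. Members without the feature it recognises then get counted as something else. Microbiologists meet this when DNA markers for one livestock lineage of Staphylococcus aureus label a separate animal lineage as human-associated.

Here V4505 would classify most real phospho-signal as background, so you could miss an exercise effect. In developing mouse heart, pY822 is mainly in cytoplasmic puncta that neither V4505 nor V9131 labels, possibly because of altered conformation. Genuine signal needn't overlap the "total" channel.

Change the macro first. Segment cardiomyocytes on alpha-actinin, set thresholds from negative controls, and measure across whole cells in single confocal planes. For specificity, stain non-phosphorylatable Y822F heart, where the puncta should vanish. Failing that, use phosphatase treatment and a second phospho-antibody as weaker checks.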